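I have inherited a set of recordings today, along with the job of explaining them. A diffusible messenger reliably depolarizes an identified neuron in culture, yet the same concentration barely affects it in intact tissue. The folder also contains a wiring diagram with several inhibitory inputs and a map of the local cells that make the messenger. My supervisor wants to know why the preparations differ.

I could blame those inhibitory inputs, but isolation also removed the local messenger supply, which may already saturate the response in tissue. I will block its synthesis, leaving its targets functional, and give matched preparations vehicle for equally long. Then I will apply the original dose and compare the groups' voltage changes, taken as after minus before, between spikes at fixed times. Recovery toward the culture response would support saturation. If nothing returns, I will check the block and drug access, then consider opposing synapses or changes caused by culturing.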